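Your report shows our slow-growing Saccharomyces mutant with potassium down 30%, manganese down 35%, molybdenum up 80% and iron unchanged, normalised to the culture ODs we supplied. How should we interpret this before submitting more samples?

Treat this provisionally as a mitochondrial defect, which can lower potassium and manganese, raise molybdenum and slow growth. Poor iron uptake, or a shortage of the copper it needs, is also possible, since it can impair respiration and may raise molybdenum with total iron unchanged. Growth stage also affects these elements. An OD error alone would move everything in the same direction, although altered cell size could skew the percentages.

Before submitting a larger set:

1. Check that the shifts exceed your wild-type scatter. Iron is often noisy, so an unchanged value is weak evidence.
2. Streak the mutant on glycerol, with and without extra iron or copper. Rescue points to metal supply, which you can check by growth under iron chelation. If it doesn't grow either way, include a petite version of the parent as a control.
3. Send four independent cultures each of the mutant, its parent and an unrelated, similarly slow strain that respires. Use one batch of medium and harvest each at OD600 0.5 to 0.8 after at least four doublings. Sample your original harvest stage too, since the pattern may depend on it.
4. Record doubling time, final medium pH and, ideally, dry weight from a parallel sample. Keep washes brief and identical, because fragile cells leak potassium.

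A match to the petite supports a respiratory defect. If the pattern disappears at both stages or also appears in the slow control, general physiology is the likely explanation. If it remains unique to your mutant, confirm it by complementation, then look at vacuolar and pH regulation, starting with growth at pH 7.5.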